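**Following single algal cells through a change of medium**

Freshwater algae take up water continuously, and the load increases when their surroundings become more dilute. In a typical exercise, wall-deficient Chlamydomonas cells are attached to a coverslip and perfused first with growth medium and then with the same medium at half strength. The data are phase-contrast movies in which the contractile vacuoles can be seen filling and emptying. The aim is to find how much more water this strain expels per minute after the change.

Keep the chosen strain and the twofold dilution, and compare each cell's vacuole output before and after the switch. These choices cause trouble when the quantity sought is cytosolic Ca²⁺ spiking, which calls for walled cells and a shock close to pure water. The movies here record water expulsion directly. Contractile vacuoles operate in wall-deficient cells and under ordinary dilute conditions, so the standard measurement applies.

1. Calibrate the image scale with a stage micrometer. Keep temperature, illumination and flow steady throughout the session.
2. Select intact, firmly attached cells whose vacuoles can be brought into sharp focus. Make this selection before seeing how they react.
3. Film several complete cycles in full-strength medium. A few frames per second is adequate for cycles that last many seconds.
4. Introduce the half-strength medium, wait until the rhythm has settled, and film several more cycles in the same cells. Take some other cells through a mock change to reveal any drift caused by handling.
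5. Measure the diameter, d, of each vacuole just before it empties. Treating it as a sphere gives a discharged volume of V = πd³/6. Measure carefully, because a 5% error in diameter becomes about 15% in volume.
6. Measure the mean interval, T, in seconds between discharges of that vacuole. Its output per minute is 60V/T, using its mean volume. Add the outputs of the two vacuoles, or double one and state that assumption.
7. Subtract each cell's initial output from its final output. Summarize these paired differences with a confidence interval, and repeat the exercise with independent cultures.

An increase beyond that seen after the mock change can be read in the usual way, as extra pumping that offsets extra water entry. The estimate describes water handling in this strain and makes no claim about its calcium signals.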